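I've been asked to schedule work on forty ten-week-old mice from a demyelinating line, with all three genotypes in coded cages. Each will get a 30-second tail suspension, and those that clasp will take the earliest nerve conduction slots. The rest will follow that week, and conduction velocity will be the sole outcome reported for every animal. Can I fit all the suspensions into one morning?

The obvious worry is that knowing the genotypes would sway me, but the cages are coded.

What gives me pause is one brief look at animals of mixed severity. A cutoff suited to quick responders lumps the slow ones with those that never respond. Mildly neuropathic mice can hold their hindlimbs apart for a minute or two before narrowing, so calling the test negative takes a filmed six-minute suspension, with angles at 1–2 and 4–5 minutes.

For that error to arise, though, somebody has to treat "didn't clasp" as "unaffected", and nobody here will. A heterozygote that stays spread simply gets a later slot and the same nerve measurement as every other mouse. It is neither dropped nor labelled normal.

I'll keep the 30-second test. At about three minutes per mouse with handling, forty will take two hours, so I'll book one morning and draw up the queue afterwards.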